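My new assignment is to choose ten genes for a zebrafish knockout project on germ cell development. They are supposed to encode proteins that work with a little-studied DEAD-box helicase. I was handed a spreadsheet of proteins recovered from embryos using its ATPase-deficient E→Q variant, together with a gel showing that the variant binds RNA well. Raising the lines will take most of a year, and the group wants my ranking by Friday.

This spreadsheet could omit our best targets, so Friday's ranking must be provisional. An E→Q helicase can retain RNA while losing protein contacts. Before we commit fish, I want wild-type pull-downs lysed and washed with 1 mM EDTA, without added magnesium or ATP, which may preserve complexes by halting hydrolysis. That benefit is unproven here, so I will check it against magnesium alone. I also need magnesium plus AMP-PNP, since nucleotide secures some partners and dislodges others. I will choose genes from confirmed, control-enriched hits across conditions with and without nucleotide.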